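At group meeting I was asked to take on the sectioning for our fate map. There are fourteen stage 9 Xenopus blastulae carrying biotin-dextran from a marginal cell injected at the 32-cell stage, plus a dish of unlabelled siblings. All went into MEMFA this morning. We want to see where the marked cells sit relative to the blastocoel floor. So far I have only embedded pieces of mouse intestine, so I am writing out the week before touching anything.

What decides the schedule here? With intestine I would go by thickness and keep xylene short so that the tissue did not turn brittle. That logic gives about 30 minutes for a blastula. But these are packed with yolk, and such embryos are said to cut better after clearing some 25–30 times longer. My guess is that yolk gives up its alcohol slowly, and a single hour of wax cannot make up for that. The explanation is untested, but I will treat yolk as a reason to go longer.

Today, once they have had at least an hour of fixation, I will move them into 70% ethanol for 24 hours.

Tomorrow the siblings go ahead as a rehearsal. They get absolute ethanol for an hour, absolute isopropanol for an hour, and then **pure xylene from 6 pm to 8 am**, in the hood at room temperature. Those 14 hours sit in the middle of the 12–16 hour working range.

That morning I will infiltrate for just one hour in paraffin at 65°C, embed, and cut 8–10 μm ribbons. I need to see the vegetal yolk staying put and the roof unbroken. If the middle is mushy, I must resist shortening the xylene and first ask whether water or alcohol remained, or wax failed to get in.

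I have no figure for how much this helps, only qualitative support. If in doubt, I can divide the siblings, alter clearing alone, and compare the share of whole sections from each embryo. Then the labelled ones follow.

Biotin-dextran withstands the treatment, so staining is straightforward. My slides will pass through xylene, absolute ethanol and 70% ethanol at two minutes per bath, then a Tris-buffered saline wash (pH 7.5). They spend one night at room temperature in streptavidin–alkaline phosphatase (1:5,000). I then wash, equilibrate in phosphatase reaction buffer (pH 9.5), and leave them a second night in 10% BM purple, dark, at 4°C.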